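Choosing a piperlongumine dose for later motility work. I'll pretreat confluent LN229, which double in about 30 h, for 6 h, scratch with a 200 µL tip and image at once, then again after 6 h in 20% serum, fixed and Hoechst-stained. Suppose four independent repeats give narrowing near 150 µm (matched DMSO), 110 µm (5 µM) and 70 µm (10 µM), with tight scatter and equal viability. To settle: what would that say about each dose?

Both doses would be slowing migration, 5 µM by about 27% and 10 µM by about 53% relative to DMSO. The gap narrows at roughly 25 µm/h in controls, 18 µm/h at 5 µM and 12 µm/h at 10 µM. With tight scatter across four independent repeats and equal viability, that is a graded effect that cell loss does not explain.

Could the drug simply be stopping the divisions that help fill a scratch? With a 30 h doubling time, cell number rises by at most about 15% in 6 h, and probably less in a confluent sheet. Scaling the control closure by that fraction gives roughly 20 µm as a crude allowance, and it is a generous one, because most divisions happen behind the edge and add crowding before they add area. The drug would have to halt division completely to remove even that much, whereas the observed deficits are 40 and 80 µm. The 20% serum changes little here, since cells newly prompted to cycle need well over 6 h to reach mitosis. Closure over this short window is mainly movement and spreading, so a division blocker is unnecessary.

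For the later motility work, 10 µM is the better working dose, as it roughly halves closure with viability intact over this exposure. The 5 µM dose is a useful intermediate when a partial effect is wanted.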